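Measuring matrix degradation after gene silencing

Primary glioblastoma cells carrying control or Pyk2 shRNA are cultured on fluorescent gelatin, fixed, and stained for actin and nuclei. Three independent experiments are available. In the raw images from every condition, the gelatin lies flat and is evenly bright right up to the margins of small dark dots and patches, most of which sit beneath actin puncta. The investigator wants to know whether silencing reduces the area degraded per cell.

A treatment that alters adhesion or contractility can cause cells to pull gelatin off the glass. The result is a sharp-edged gap beside bright, gathered material, which a threshold would mistake for digestion. Here, however, the layer is flat in every condition, including the knockdown, and the dark spots have no bright margins. Ordinary thresholding is therefore adequate, and whole fields can be analyzed.

1. Code the files so that the analyst does not know the treatment. Confirm that acquisition settings were the same for the groups being compared.
2. Correct uneven illumination, using intact gelatin to estimate the background. Process all images in the same way.
3. Select one threshold that separates intact gelatin from clear digestion. Overlay the resulting mask on several images to confirm that it follows the visible spots, and apply it to both groups.
4. Measure the dark area and count the nuclei in each field, using a consistent rule for cells at the image border.
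5. For each coverslip, calculate degradation per cell as total dark area divided by total nuclei in those same fields. This prevents a more densely seeded coverslip from appearing more active simply because it holds more cells.
6. Count the cells with actin puncta over degradation spots, divide by all cells scored, and multiply by 100. Report this percentage of invadopodia-forming cells along with the area, because the amount digested can change substantially while the proportion of active cells stays constant.
7. Average the coverslips for each condition within each experiment. Compare control and knockdown using the three experiments as the replicates, and show the paired values with the effect size and its uncertainty.

A consistently smaller area per cell in the silenced cultures can then be read as reduced gelatin degradation.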